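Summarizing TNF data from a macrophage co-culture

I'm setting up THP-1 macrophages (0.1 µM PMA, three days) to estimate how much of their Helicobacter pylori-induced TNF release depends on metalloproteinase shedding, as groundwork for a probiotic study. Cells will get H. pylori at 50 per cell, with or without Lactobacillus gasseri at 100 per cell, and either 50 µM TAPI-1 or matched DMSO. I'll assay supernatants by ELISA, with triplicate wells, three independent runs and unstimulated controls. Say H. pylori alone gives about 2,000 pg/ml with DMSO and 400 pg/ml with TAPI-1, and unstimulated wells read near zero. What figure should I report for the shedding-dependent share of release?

A macrophage meeting H. pylori begins making TNF as a membrane-anchored precursor, which ADAM17 cleaves within minutes of its arrival at the surface. With TAPI-1 present, the cell still senses bacteria and makes TNF, but uncleaved precursor lingers and is internalised. Supernatant ELISA therefore measures the step of interest.

Inhibitor toxicity could mimic blocked shedding, but explaining this drop would require losing most of the responding cells. That is unlikely at 50 µM over a typical stimulation of several hours, and solvent effects are matched. The cell also receives less feedback from soluble TNF and retains more TNF receptors, which may alter production somewhat. This is probably small beside direct blockade of cleavage, although it makes the figure a net inhibitor effect. Incomplete inhibition would lead to an underestimate, so the remaining 400 pg/ml need not represent a separate release route.

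The figure to report is about 80%, from (2,000 − 400)/2,000, with negligible background to subtract. It should be described as the TAPI-1-sensitive share of H. pylori-induced TNF release, an estimate of metalloproteinase-dependent shedding that is not specific to ADAM17. Calculate it within each run from wells without L. gasseri, and give the mean and spread of the three runs.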